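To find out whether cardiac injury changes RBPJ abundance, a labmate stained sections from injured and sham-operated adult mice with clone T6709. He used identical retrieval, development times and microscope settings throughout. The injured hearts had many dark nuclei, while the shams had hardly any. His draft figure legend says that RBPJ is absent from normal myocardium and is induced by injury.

The legend claims more than this clone can show. T6709 signal rises with Notch activation, so a blank sham heart can still hold plenty of RBPJ. He should stain adjacent sections for total protein, for example with Cell Signaling's rabbit monoclonal D10A4. If both groups then stain similarly, the legend should describe a change consistent with Notch activation and drop the claim of induced expression. Not every laboratory finds this difference between the clones, so he should let those paired sections decide the wording.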